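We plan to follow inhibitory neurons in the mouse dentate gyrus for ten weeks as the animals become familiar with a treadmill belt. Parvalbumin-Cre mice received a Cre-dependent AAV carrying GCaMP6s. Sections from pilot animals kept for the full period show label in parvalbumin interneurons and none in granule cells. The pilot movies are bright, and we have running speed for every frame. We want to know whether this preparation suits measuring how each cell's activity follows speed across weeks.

Start from how the signal arises. Spikes admit calcium, the indicator binds it, and fluorescence rises and then decays. Approximately, F(t) = F0 × [1 + (k * s)(t)] + noise, where s is the spike train, k is the response to one spike, and * denotes convolution. Rearranging gives ΔF/F = (F − F0)/F0, a smoothed estimate of firing.

This describes normal activity only if the indicator leaves s essentially unchanged. That assumption can fail when GCaMP6s or jGCaMP8s is strongly expressed in granule cells. They gate excitation entering the hippocampus, and raising their excitability can cause generalized seizures, typically six to eight weeks after injection. Such experiments call for GCaMP6f and a low dose.

Here, however, expression is confined to interneurons, and full-duration histology shows unlabeled granule cells. The cause of that problem is absent, so keep GCaMP6s and proceed as usual.

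Correct motion, outline the cells, subtract neuropil and compute ΔF/F. Since convolution is linear, smooth running speed with the same decay, regress each trace on it, and compare slopes across weeks with the mouse as the unit of replication.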